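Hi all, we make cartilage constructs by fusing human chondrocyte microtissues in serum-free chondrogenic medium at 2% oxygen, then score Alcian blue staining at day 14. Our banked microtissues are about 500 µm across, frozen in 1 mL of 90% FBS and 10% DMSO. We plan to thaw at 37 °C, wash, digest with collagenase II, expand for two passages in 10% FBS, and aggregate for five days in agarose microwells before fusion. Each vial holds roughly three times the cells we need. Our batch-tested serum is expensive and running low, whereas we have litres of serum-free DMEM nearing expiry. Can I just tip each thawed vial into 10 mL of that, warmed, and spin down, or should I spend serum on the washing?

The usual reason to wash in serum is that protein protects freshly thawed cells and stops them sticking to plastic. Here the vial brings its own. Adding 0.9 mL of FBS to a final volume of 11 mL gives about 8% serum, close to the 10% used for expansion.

Even so, the protein concentration drops elevenfold at once while DMSO falls to about 0.9%, and the outermost cells meet both changes most abruptly. Some could die, so the useful calculation is how deep the damage would have to go before supply fell short.

Each vial holds three times the cells required. With cells spread evenly, a core holding one third of them has about 69% of the original radius, or 173 µm out of 250 µm. The entire outer 77 µm, several cell layers, would therefore have to be lost. Even if freezing and digestion together cost half the cells, the wash could take a further third, equivalent to a shell about 30 µm deep. That is a generous allowance for an ordinary thawing dilution.

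Nor can a dead shell persist into the Alcian blue assay. Digestion dismantles it, two passages leave the dead cells behind, and the surfaces that fuse are newly formed in the microwells. Serum in the wash would at best save cells that are surplus anyway.

Tip each thawed vial into 10 mL of the warm serum-free DMEM and spin down as planned, keeping the tested serum for expansion. Nearing expiry is immaterial for so brief a use, and confidence in this course is high.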